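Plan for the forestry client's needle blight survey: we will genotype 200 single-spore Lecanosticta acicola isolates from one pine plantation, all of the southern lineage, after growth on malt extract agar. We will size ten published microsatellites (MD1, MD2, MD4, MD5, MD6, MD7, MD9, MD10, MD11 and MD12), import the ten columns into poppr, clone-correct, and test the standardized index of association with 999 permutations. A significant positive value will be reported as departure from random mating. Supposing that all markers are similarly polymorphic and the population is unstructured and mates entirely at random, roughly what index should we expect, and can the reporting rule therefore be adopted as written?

Ten loci give 45 pairs, and with similar polymorphism the standardized index is approximately the mean of the 45 pairwise correlations in allelic mismatch. Independent loci under random mating give zero. One completely associated pair contributes about 1/45, or 0.02, however the fungus mates.

That contribution must be compared with the noise. Two hundred isolates give 19,900 comparisons, so each pairwise correlation has a null spread of roughly 0.01, and their mean has a spread of about 0.001 to 0.002. The permutation test will therefore flag values above roughly 0.003. A single redundant pair would exceed that threshold several times over.

Several familiar problems do not apply. Single-spore haploid isolates avoid mixed genotypes and uncertain phase, one unstructured population excludes admixture, and brief growth on malt agar should generate negligible mutation. Clone correction removes repeated sampling of conidial offspring, and with ten informative markers it should discard few independently produced genotypes. The 999 permutations are ample.

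Marker independence remains, because shuffling each column separately assumes it. Sharing a chromosome is usually harmless, since repeated meioses erase loose associations. However, separately named primer pairs can amplify the same repeat or immediately adjacent sequence, and publication does not exclude this. Their products would differ in size while carrying the same information, and poppr would count both. The stated facts do not establish whether this panel contains such a pair, but locating twenty primers in the genome assembly takes little time and settles it.

Expect about zero for ten independent loci, but about 0.02, almost certainly significant, if two markers represent one locus. That redundancy is an unverified risk, while the arithmetic is secure, so the rule should not be adopted as written. First map all ten primer pairs to the L. acicola genome and keep one marker from any overlapping or tightly adjacent set, then clone-correct and test.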